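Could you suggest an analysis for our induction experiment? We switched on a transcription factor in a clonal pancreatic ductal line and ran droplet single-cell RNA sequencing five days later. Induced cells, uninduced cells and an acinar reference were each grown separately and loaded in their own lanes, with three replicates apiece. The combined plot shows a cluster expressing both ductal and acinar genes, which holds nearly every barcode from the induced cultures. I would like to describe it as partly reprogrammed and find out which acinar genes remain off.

You can analyze this as an induced state. Mixed clusters are suspect when two cell types sit side by side in an epithelium, because neighbors can survive digestion as attached pairs and share a barcode far more often than loading predicts. Your acinar reference never touched the ductal cells. Nearly all induced barcodes also carry both programs, so those cultures offer no separate ductal and acinar populations whose pairing could explain the cluster.

1. Filter each lane on UMI counts, detected genes and mitochondrial fraction, and run your ordinary doublet screen.
2. Score the cell cycle, since induction may change proliferation as well as identity.
3. Sum raw counts within each replicate and compare induced with uninduced cultures using edgeR or DESeq2. Leave the introduced factor out of any acinar score.
4. Compare induced cultures with the acinar reference to list the genes that remain low.

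If acinar genes rise consistently across replicates while ductal genes persist, partial reprogramming is a fair description of the expression data.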